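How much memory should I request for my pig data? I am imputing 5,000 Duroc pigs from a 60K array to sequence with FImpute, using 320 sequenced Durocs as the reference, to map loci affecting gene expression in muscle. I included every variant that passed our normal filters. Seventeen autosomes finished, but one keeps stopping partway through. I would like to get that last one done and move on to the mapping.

Look at the variant distribution before asking for memory. FImpute can lose a whole chromosome over a few megabases packed with sequence variants but thinly covered by the array. Such places probably reflect duplications, assembly errors or extreme polymorphism, and normal filters leave them in.

1. Split every autosome into consecutive 1-Mb bins, and count the array markers and sequence variants in each. Note bins well below the chromosome's median for markers, particularly if they are also well above it for variants. There is no established cutoff.

2. On the failing chromosome, take the most extreme block out of the reference genotypes, the target genotypes and the map. Renumber the marker indices and run it again. Experience with these crashes is limited and comes from ruminants, so this rerun is your test of whether the explanation holds in your pigs. Describe any removed interval as untested.

3. Leave suspect blocks on the other seventeen chromosomes in place, but carry a warning into your results. They can be badly imputed without producing any error.

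4. Split the sequenced Durocs into five sets. Take each out of the reference in turn, reduce it to the 60K markers and impute it. Plot the mean correlation between real and imputed genotypes for each bin, because a bad megabase barely moves a chromosome average. Be sceptical of expression associations wherever it is under about 0.7.

5. If you can afford more computation, consider phasing with Eagle and imputing with Minimac3. That route is more likely to finish, and its dosages tend to be slightly more accurate than hard calls, but the difficult block will probably remain poor.

6. With Minimac3, initially retain variants with R² above 0.4, then adjust the threshold by plotting cross-validated accuracy against binned R². Filtering can cost a third or more of your variants, with missense variants hit harder, so look through the rejects when pursuing a causal mutation.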